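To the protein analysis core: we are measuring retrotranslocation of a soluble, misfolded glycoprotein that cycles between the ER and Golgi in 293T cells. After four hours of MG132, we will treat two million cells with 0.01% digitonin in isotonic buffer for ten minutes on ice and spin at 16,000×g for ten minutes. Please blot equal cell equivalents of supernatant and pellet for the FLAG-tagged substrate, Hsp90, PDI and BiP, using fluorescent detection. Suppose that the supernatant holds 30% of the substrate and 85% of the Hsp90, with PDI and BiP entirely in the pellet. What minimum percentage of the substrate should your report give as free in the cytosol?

The tempting calculation divides 30% by the 85% release of Hsp90 to give 35%, with 30% quoted as the conservative floor. Either figure requires that all supernatant substrate was free in the cytosol before permeabilisation. Equal cell equivalents and fluorescent detection make the partition itself credible, and incomplete cytosol release would only cause an underestimate. MG132 enlarges the pool being measured, but that merely defines the experimental condition.

Gross ER rupture is also well controlled. PDI and BiP are abundant luminal proteins, and leakage sufficient to release nearly a third of the substrate should show on their blots. However, they reside overwhelmingly in the ER, whereas this substrate also travels through carriers and the Golgi. Those compartments could empty completely while releasing too little of either marker to detect.

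The spin does not reliably remove such carriers. A 60 to 80 nm vesicle sedimenting at a few hundred Svedbergs moves only about 2 to 4 mm in ten minutes at 16,000×g, so many that escape the permeabilised cells would remain suspended. Digitonin presents a second route, because it attacks cholesterol, and Golgi membranes contain more than the ER. A concentration of 0.01% on ice is mild, but nothing on this blot shows that the Golgi stayed sealed.

What matters is whether these routes could account for the whole signal. Transport vesicles alone would probably hold less than 30%, but the total post-ER pool of a cycling protein, after four hours of blocked degradation, could readily be that large. No stated measurement caps its contribution, so there is no defensible amount to subtract.

The report should give no minimum above zero. State that 30% of the substrate was recovered in the digitonin supernatant, with no detectable ER leakage, and that the free cytosolic fraction is undetermined. Release from the Golgi or in unpelleted vesicles is an unproven risk, and much of the signal may be truly cytosolic, but I am confident these controls cannot establish a floor.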